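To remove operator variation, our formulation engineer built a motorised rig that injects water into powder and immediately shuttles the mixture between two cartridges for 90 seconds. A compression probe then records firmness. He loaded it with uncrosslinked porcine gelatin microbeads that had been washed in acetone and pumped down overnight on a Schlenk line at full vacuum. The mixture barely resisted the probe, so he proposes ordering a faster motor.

Firmness after a short mix depends on how quickly the beads hydrate, because shear only joins wet surfaces. High vacuum delays that hydration even without warming, so a faster motor would leave the likely cause untouched. He should program a 60-minute pause after water injection, keeping strokes, air and bead size unchanged, and see whether firmness recovers. To run without the pause, he should dry fresh beads for 24 hours in air at atmospheric pressure, 25 °C and about 25% relative humidity, and skip the Schlenk line entirely.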